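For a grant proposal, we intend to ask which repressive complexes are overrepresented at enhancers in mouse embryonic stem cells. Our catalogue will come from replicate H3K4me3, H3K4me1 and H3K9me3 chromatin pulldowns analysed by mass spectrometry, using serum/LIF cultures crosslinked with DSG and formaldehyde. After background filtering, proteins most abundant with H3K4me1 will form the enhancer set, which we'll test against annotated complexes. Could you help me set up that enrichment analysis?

Correct the enhancer set before testing it. In this preparation, PRC2 subunits score a shade higher with H3K4me1 than with H3K4me3 despite binding promoters. Suz12, Ezh2, Jarid2 and Mtf2 entering together could make one misassignment look like strong evidence for Polycomb repression at enhancers.

Identify all Polycomb members by name, and attach per-replicate H3K4me3/H3K4me1 ratios to the whole catalogue. Proceed only if the promoter protein Polr2a and the enhancer protein Esrrb are distinguishable. Otherwise the pulldowns need attention.

File PRC2 under promoters if H3K4me3 clearly dominates. If the scores are close or H3K4me1 leads, follow ChIP-seq, and keep the complex out of the enhancer set until you can.

Other close calls belong in an ambiguous category unless ChIP-seq decides them. Lacking a standard threshold, start from the margins seen where your assignments and ChIP-seq conflict.

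Finally, run the enrichment on the corrected set, with all proteins that passed filtering as background, and present each enriched complex as one finding, however many subunits support it.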